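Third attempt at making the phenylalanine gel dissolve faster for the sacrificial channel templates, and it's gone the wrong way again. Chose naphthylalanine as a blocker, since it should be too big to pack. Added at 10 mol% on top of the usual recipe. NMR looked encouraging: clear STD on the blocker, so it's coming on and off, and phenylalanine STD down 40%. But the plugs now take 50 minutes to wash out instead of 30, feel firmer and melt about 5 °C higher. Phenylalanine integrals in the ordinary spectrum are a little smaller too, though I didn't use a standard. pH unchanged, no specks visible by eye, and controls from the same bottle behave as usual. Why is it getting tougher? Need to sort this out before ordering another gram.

Most likely the naphthylalanine is joining the fibres and stabilising them. It keeps the amino acid head group that drives packing, and its larger ring adds hydrophobic contact, so it can act as glue. I wouldn't order more yet.

Your NMR would suggest displacement on a protein, but fibres have no fixed number of sites, so an additive can build into them while still exchanging. Phenylalanine STD can fall because more is dissolved or because tighter binding slows its release, so the drop alone says nothing about firmness. Your smaller integrals, if real, suggest more is locked in fibres.

There are two other contenders. Adding it on top raised the total solids, which matters near the gelation threshold. It is also poorly soluble, so it could form its own invisible aggregates that seed or reinforce the network.

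To separate these with what you have left:

1. Compare washout and melting for the usual recipe, one with 10% extra phenylalanine, and one with 10 mol% replaced by naphthylalanine. If extra phenylalanine reproduces the toughening, concentration is enough to explain it. If the replacement gel is tougher, blame the additive.
2. Put naphthylalanine alone through the same heating and cooling, at the same concentration and pH. Light scattering or an STD signal would suggest it aggregates by itself.
3. Repeat the ordinary spectra with a reference in a coaxial insert and a delay of five times T1. Less dissolved phenylalanine, plus additive disappearing only when phenylalanine is present, would support coassembly. A useful blocker should leave more phenylalanine dissolved.
4. If it's still unclear, run carbon-13 CP/MAS on the wet gel to see the rigid material. Broad naphthyl peaks support incorporation, while sharp ones matching the pure powder suggest separate crystals.

For faster washout, I'd drop the blocker whichever it is, and lower the phenylalanine in 10% steps until the plugs only just survive handling. Then flush with water at 40 to 50 °C, keeping it flowing so the liquid at the plug never saturates. If the surrounding material tolerates it, 0.1 M NaOH or HCl should be faster still, because charged phenylalanine is much more soluble.

If weaker plugs prove too fragile, cast the usual recipe around a fine wire and pull it out before flushing, so water reaches the whole length at once.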